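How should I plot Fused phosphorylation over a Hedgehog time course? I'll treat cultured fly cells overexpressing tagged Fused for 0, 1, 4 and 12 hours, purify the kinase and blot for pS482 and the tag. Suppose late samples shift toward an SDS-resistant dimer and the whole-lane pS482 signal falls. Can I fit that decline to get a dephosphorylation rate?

That fit could mistake dimerization for phosphate loss. Dimeric Fused carries pS482 that the antibody cannot see, even on a denaturing blot, so your lane total omits that pool.

For every time point, cut out the dimer band so that existing monomers can't contribute. Electroelute, concentrate, and store the protein for 4 to 8 days in 2× SDS loading buffer at −18°C. Blot the resulting monomers for pS482 and the tag. Measure the original monomers normally, and plot both pools before deciding whether there is any decline to fit.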